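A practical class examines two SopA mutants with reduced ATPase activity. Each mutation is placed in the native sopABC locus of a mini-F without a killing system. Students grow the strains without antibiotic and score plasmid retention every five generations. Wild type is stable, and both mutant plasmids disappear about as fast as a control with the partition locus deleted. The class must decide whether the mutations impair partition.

Question 1. Could the plasmid's design be concealing a defect here?

Answer. No. Concealment is a concern when partition genes lie beside their centromere and a weakened allele looks nearly normal. One then also supplies the operon from a second low-copy plasmid to a centromere-only reporter. These mutants already reach the partition-free ceiling, so that extra construction would add little.

Question 2. How should the class analyze its counts?

Answer. It should use the existing cultures and calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), with F₀ and Fₙ the fractions carrying plasmid initially and after n generations. Early samples are best, while carriers are still plentiful. Each rate is reported relative to wild type, alongside the deletion control.

Question 3. What conclusion is justified?

Answer. Provided copy number is unchanged, both mutations severely impair partition. Attributing this specifically to ATPase activity also requires normal protein levels, DNA binding, partner binding and self-association. Since both mutants are at the ceiling, the counts do not establish which protein is worse.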